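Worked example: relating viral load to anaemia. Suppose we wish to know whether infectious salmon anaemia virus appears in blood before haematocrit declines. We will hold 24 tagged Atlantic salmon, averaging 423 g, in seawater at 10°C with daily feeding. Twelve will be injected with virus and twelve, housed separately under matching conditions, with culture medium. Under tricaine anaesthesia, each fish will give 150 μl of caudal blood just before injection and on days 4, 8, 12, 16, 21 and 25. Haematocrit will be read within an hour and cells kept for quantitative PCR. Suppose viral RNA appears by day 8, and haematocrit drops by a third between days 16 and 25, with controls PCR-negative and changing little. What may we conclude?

The argument depends on the order of two events, and on the fall in haematocrit being due to infection. Since we repeatedly remove blood from the same fish, we should first work out how much of that fall we could have caused ourselves.

A salmon's blood volume is roughly 3 to 5% of its body mass, so a 423 g fish holds about 13 to 21 ml. Each 150 μl sample takes about 1% of this. The six samples preceding the final measurement total 0.9 ml, or roughly 4 to 7%. Even if the fish restored its plasma volume and made no new red cells, a haematocrit of 40% would fall only to about 37 or 38%. A drop of a third would take it to about 27%.

The timing and the controls agree with this arithmetic. Sampling losses would accumulate gradually from the first day, whereas the observed drop is concentrated after day 16, an interval in which only about 2% of the blood is removed. The controls undergo the same anaesthesia and bleeding, yet change little. Blood sampling is therefore far too small a loss to explain the anaemia or to exaggerate it appreciably.

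We can now read the time course directly. Viral RNA is detectable by day 8, and the decline takes place between days 16 and 25. Samples are four to five days apart, which limits how precisely we can date either onset but leaves their order clear. Tagging lets us follow that order within each fish.

We may conclude that infection causes a substantial anaemia under these conditions, and that viral RNA appears in the blood at least about eight days before the haematocrit declines.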